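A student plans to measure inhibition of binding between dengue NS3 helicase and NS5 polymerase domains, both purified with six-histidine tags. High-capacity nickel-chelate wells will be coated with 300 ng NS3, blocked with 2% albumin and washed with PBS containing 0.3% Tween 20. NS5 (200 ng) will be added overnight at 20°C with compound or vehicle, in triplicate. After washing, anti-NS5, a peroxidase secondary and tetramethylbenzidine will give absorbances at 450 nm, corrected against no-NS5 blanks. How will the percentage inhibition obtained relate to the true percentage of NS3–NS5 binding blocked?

Let's draw what can hold NS5 in a well. It can bind NS3, which is what we want, but it also carries the same tag that anchors NS3, so it can bind any free nickel site. The antibody reports both populations alike.

How much nickel is left? Taking the helicase as roughly 50 kDa, 300 ng is about 6 pmol, and high-capacity wells typically hold well above that. We are adding only about 2 to 3 pmol of NS5, so even a few picomoles of spare capacity could capture much of it. Albumin and Tween reduce sticking to plastic, but they won't reliably keep a six-histidine tag off nickel overnight. That multivalent attachment is also likely to survive washing better than the NS3–NS5 complex does.

Now we ask whether this cancels. The blank has no NS5, so it removes antibody and substrate background but none of the directly captured NS5. That signal is present in both compound and vehicle wells, so it drops out of their difference but stays in the denominator. For illustration, if 20% of the vehicle signal depends on NS3 and 80% on nickel, a perfect inhibitor reads as 20% inhibition. It could read even lower, because displaced NS5 can be recaptured by nickel. A compound that chelates nickel could give false inhibition, but that needs particular chemistry, whereas tag capture affects every well.

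We should therefore expect the measured percentage to underestimate true inhibition substantially, possibly showing almost none for a real blocker. The student should remove the tag from NS5, or immobilise NS3 without nickel, for example through biotin on streptavidin plates. Wells given NS5 but no NS3 should then read near background. Running those wells in the current format would expose the problem, but subtracting them would be an unreliable fix, because NS3 changes how much nickel is free.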